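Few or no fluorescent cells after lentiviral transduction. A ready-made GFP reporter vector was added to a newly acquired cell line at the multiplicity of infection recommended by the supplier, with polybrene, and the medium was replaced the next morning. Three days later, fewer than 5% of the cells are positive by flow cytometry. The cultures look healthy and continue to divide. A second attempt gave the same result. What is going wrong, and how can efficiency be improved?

Most likely the supplier's MOI is too low for this line. Titres are usually measured on permissive cells such as HEK293T, and other lines can need 10 to 50 times more virus. The other candidates are a stock weakened by thawing or storage, and a poorly active promoter, particularly CMV in blood or stem cells.

To separate these, transduce your line and HEK293T side by side with a fresh aliquot at MOIs of 1, 5, 20 and 50. Include untransduced cells for gating and read at 72 to 96 hours.

- If HEK293T is also poor at the lower doses, replace the stock and keep single-use aliquots at −80°C.
- If your line improves with dose, increase contact. Use 30 to 50% confluent cells, half the usual volume and 8 µg/ml polybrene, and spin at 800 to 1,000 g for 60 to 90 minutes at 32°C. RetroNectin often helps suspension cells.
- If only your line stays negative or dim, run vector copy qPCR after about ten days. Plenty of copies means you need another promoter, such as EF1α. Few copies suggests poor entry or restriction, so check that the envelope is VSV-G and try an enhancer such as LentiBOOST. If that fails, test the same vector with another envelope, such as amphotropic MLV, since an occasional line resists VSV-G entry but admits others.

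Since the line is new, test for mycoplasma too. If you only need a stable reporter population, even 3% is enough to sort or drug-select and expand.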